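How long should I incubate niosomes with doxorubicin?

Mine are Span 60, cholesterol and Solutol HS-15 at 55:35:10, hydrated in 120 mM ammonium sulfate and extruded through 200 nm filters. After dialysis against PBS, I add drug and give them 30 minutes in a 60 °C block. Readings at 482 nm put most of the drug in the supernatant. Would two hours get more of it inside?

Best answer: Switch off the block. This membrane passes doxorubicin without warming, and heat apparently dissipates the ammonium sulfate gradient, so longer heating is unlikely to help.

Move a fresh batch into 0.1 M Tris, pH 9.0, and load for about 60 minutes at room temperature under foil. Expect around twice the entrapment of unheated PBS, probably because more drug is uncharged. Some uptake happens without any gradient, so run Tris-filled vesicles too, plus a drug-only tube for precipitation. Supporting data are sparse, so verify the gain against your current recipe.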